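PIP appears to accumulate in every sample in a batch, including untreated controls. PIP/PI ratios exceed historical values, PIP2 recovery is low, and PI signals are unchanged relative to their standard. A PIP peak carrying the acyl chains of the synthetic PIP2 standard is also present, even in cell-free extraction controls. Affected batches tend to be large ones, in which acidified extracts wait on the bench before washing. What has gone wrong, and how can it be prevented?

PIP2 is almost certainly undergoing acid hydrolysis while the extracts wait. PIP bearing the standard's acyl chains must come from that standard, and its presence without cells excludes cellular phosphatases. Endogenous PIP2 breaks down likewise, inflating PIP/PI.

- Acidify only six to eight samples at once, leaving the other pellets frozen.
- Keep extracts on ice, then separate, wash and derivatize promptly, with fixed timing. Never store or dry unwashed extracts.
- Monitor standard-derived PIP in every sample.

To confirm, hold acidified standard for 0, 30 and 120 minutes before washing. Conversion should grow with time. A constant PIP peak suggests impure stock, while one coeluting with PIP2 suggests in-source fragmentation.

Repeat affected batches from reserve pellets or fresh cells, because internal standards can compensate for lost PIP2 but not for newly formed PIP.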